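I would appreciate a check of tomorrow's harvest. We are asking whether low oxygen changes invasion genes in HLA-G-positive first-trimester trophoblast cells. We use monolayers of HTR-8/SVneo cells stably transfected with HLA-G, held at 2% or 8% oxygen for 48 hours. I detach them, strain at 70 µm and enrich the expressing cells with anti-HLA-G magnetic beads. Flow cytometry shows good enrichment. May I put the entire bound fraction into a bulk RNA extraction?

Your cells come from an established line grown as a monolayer, so no villous tissue enters the preparation. That settles the main concern with this kind of selection. When first-trimester villi are digested, multinucleated syncytiotrophoblast fragments with weak HLA-G staining can be captured too, and they must be identified microscopically and removed by size. Your flasks have no villous syncytium to shed them, so you can extract the entire bound fraction.

Harvest both oxygen conditions in parallel, using the same detachment time and bead incubation. Work quickly and keep the detached cells cold, because oxygen-responsive transcripts begin to change in room air. Take a small aliquot for your usual viability and enrichment checks.

Centrifuge the remaining eluate at 300 × g for 5 minutes at 4°C, rinse once with cold PBS, pellet again and add lysis buffer straight away. Use independently grown cultures as replicates, and prepare libraries from both conditions together. There is no need to add a picking step or a finer strainer.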